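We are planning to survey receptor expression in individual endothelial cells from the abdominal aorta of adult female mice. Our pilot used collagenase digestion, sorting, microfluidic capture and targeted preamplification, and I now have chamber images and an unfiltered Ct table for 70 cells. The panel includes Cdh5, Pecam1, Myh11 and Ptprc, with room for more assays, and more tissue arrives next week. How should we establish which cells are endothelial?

The decision that matters most is to judge Myh11 by its strength relative to real smooth muscle. Preamplification makes traces detectable, and freshly isolated aortic endothelial cells may all have some, so demanding a negative result can discard the whole population. You still need a filter, as a tenth or more of sorted cells can be contaminants.

1. Collect smooth muscle cells alongside endothelium from next week's aortas and process them identically. Make sure the panel includes Gapdh, Hprt, Gpr116, Eltd1, Lgr6 and Mrgprf.

2. Use intron-spanning assays, because genomic DNA in the lysate can otherwise make every cell type positive.

3. Accept only chambers showing one cell and expressing both Gapdh and Hprt.

4. Convert Ct to expression with 2^(LoD − Ct). The detection limit, LoD, is typically 24, and undetected reactions become zero.

5. Before any lineage exclusion, graph each foreign marker in candidates and reference cells. Faint signal almost everywhere needs a quantitative boundary. Occasional cells at reference strength suggest contamination or doublets.

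6. For Myh11, start with the average of the two populations' median Ct values, provided it lies in a clear gap. There is no universal number. Accept Cdh5-positive cells with a Ct above the boundary or no signal, and label overlapping cells ambiguous.

7. Confirm identity from both sides. Accepted cells should generally express endothelial Gpr116 and Eltd1, while muscle-associated Lgr6 and Mrgprf stay low or absent. High levels of both pairs point to a doublet.

8. Exclude on detection alone for markers without widespread background, such as Ptprc.

9. Record losses per marker and condition, investigating any rule that removes most candidates. Reanalyze with the boundary one or two cycles higher and lower, and be wary of receptors that rise with leftover Myh11.

Support for this aortic pattern is slim, so relax the filter only if step 5 shows it. It could reflect transcription or carried-over RNA, and low Myh11 by itself proves neither a doublet nor a mesenchymal transition.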